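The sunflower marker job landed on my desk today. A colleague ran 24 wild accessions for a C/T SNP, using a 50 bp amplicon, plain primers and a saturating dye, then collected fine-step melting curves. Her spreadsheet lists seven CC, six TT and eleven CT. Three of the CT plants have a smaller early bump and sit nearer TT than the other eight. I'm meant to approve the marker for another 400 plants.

Why would one genotype give two shapes? Primers cover most of this product, so a neighbouring variant would probably sit beneath one. Even at the 5' end, it could hold back the C chromosome and make CT resemble TT. I can't approve this yet.

First I'll repeat those three. If they stay odd, I'll leave them uncalled and sequence roughly 500 bp from an odd CT, an ordinary CT and a TT, priming outside the amplicon to see the original binding sites. Any variation under either primer means I switch markers.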